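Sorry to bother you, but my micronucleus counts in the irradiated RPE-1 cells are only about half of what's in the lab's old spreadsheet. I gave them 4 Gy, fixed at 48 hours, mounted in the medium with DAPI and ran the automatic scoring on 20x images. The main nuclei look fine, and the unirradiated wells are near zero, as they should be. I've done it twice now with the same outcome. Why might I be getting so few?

Most likely the automatic scoring is missing small, dim micronuclei. Settings that suit main nuclei often lose them, and near-zero controls won't reveal that. To check, score about 200 irradiated cells by eye in your existing images with the contrast turned up, then look at the same slide at 40x or 63x.

1. If your images show missed micronuclei, lower the minimum size and intensity threshold, and check that those touching a nucleus aren't merged with it. Confirm that the controls stay low.
2. If they only appear at higher power, or the background is hazy, improve the staining and imaging. DAPI in mountant can stain unevenly and leaves background that hides faint objects. Stain with 1 µg/mL DAPI for 10 minutes, wash, mount in plain antifade and take short z-stacks. You can often soak off existing coverslips in PBS and restain them.
3. If careful counts are still low, fewer cells may have divided. Micronuclei require mitosis, and RPE-1 cells arrest strongly after 4 Gy, especially when crowded. Irradiate at 30 to 40 percent confluence and compare 48 and 72 hours.

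Before repeating anything, ask how the old numbers were obtained. Using p53-deficient cells, scoring only binucleates after cytochalasin B, or counting total micronuclei rather than micronucleated cells could each explain the gap. If old slides or images survive, run them through your scoring.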